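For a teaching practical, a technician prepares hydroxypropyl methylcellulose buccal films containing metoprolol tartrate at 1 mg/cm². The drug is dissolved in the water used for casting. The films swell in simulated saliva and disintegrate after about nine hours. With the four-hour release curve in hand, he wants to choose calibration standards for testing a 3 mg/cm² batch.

The usual approach scales up the existing curve, which can fail when poorly soluble amorphous nanoparticles dissolve and apparently precipitate within a persistent gel, reducing even the mass released.

**1. Does that concern apply here?**

No. Metoprolol tartrate is very soluble in water and was added as a solution.

**2. Which concentrations should he expect?**

He should start from a similar fraction released, giving roughly triple the earlier concentrations for the same area and volume.

**3. How should he proceed?**

He should keep the matrix, bracket those concentrations with standards, and run the routine release test.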